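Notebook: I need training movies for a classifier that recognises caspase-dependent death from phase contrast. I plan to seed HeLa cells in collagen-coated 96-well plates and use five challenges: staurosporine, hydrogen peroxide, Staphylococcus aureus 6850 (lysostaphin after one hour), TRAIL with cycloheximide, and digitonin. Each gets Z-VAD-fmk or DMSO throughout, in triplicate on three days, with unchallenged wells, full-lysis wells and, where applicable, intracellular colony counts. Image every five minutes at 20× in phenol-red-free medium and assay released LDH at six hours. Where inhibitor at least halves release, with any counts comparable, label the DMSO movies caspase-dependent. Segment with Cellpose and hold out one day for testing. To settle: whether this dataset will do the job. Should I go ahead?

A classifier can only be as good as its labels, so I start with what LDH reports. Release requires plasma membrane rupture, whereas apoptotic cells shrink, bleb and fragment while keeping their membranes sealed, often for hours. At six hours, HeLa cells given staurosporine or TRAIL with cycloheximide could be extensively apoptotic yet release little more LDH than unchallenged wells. That would at least be obvious in the readings, and I can leave such wells unlabelled.

When release does halve, what has the drug inhibited? Z-VAD-fmk also attacks papain-like cysteine proteases, and infected wells contain bacterial enzymes as well as human ones. S. aureus secretes staphopain A, which belongs to that family and promotes epithelial death. The drug could plausibly block it and spare the cells while colony counts stay equal. I would then risk labelling a whole challenge caspase-dependent on the strength of inhibiting a bacterial enzyme, with the same error in the held-out day. A caspase reporter would not resolve this, since activation does not prove dependence.

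I would proceed with the four sterile challenges and withhold the S. aureus movies, admitting them as positives only if caspase knockout protects comparably without the drug.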